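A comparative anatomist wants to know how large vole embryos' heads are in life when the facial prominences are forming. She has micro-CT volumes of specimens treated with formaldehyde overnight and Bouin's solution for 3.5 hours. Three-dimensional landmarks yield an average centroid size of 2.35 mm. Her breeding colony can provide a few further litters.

The telling detail is the Bouin's step, which can contract soft embryonic heads by upwards of a quarter in every length. The correction follows from what contraction does to landmarks.

Let dᵢ be the distance of landmark i from the centroid in the fresh head. Centroid size is

S = √(Σdᵢ²).

If processing leaves a fraction r of every distance, the scanner records

M = √(Σ(r·dᵢ)²) = rS.

It follows that **S = M / r**. The fraction enters to the first power, so no cube root arises. Averaging more specimens cannot remove it, because it multiplies them all.

The working value for day 10.5 mouse heads on this schedule is r = 0.735. Her provisional estimate is therefore 2.35 / 0.735 ≈ 3.2 mm, an increase of about 36%, which she should report beside M and r. Assuming a 10–20% loss would yield only 2.6–2.9 mm. Adding back the fractional loss L also fails, since S(1 − L)(1 + L) = S(1 − L²).

That value of r has only modest, two-dimensional support, and laboratories do not all find the same thing. She should obtain her own by rearranging to r = M / S. This means sharing each litter among candidate fixatives, staging by tail somites, and photographing each embryo submerged in a constant pose while fresh, once fixed and once scanned. With identical landmarks, r is each step's mean centroid size over the fresh mean. Every fixative needs its own r before data are pooled.

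Finally, the derivation assumed uniform contraction. To test this, she superimposes the landmarks, regresses out somite stage, and computes each head's Procrustes distance from its fresh self. About ten embryos, repositioned and remeasured on separate days, establish the error level. Distances beyond it suggest distortion that no divisor repairs. Even formaldehyde–glutaraldehyde mixtures, which lose merely 2–8%, can fail this test after scanning in air.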